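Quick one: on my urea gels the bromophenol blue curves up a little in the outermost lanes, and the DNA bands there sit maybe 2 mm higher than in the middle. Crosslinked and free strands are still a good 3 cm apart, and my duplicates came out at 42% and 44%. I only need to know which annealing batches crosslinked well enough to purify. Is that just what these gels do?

Yes, that's ordinary smiling. The middle of the gel runs warmer than the edges, so the outer lanes lag a little. A 2 mm curve doesn't matter against a 3 cm separation, and 42% and 44% is good agreement, so go ahead and pick your batches from these gels.

Just draw the boxes lane by lane so that they follow the curve, subtract local background, and divide the crosslinked signal by the sum of crosslinked and free. A batch in the low forties is well worth purifying.

On the preparative gel, follow the curve of the band when you cut. If you want it straighter, leave the outer lanes free of sample and clamp an aluminum plate against the glass, or turn the power down a little.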